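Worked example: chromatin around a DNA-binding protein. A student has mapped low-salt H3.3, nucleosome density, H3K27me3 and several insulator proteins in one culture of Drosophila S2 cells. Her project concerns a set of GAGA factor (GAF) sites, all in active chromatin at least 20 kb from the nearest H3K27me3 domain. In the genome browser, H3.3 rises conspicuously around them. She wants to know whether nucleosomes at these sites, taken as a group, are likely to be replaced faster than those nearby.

H3.3 is deposited outside replication as nucleosomes are replaced, so it generally tracks turnover. That reading can fail at the boundaries of H3K27me3 domains, notably those bound by dCTCF, where H3.3 peaks although metabolic labeling indicates slower replacement than in adjacent chromatin. The student's sites lie far from any such boundary, and they are GAF sites, where H3.3 and labeling rise together. She can use the ordinary analysis.

First, normalize H3.3 coverage to its input in bins small enough to resolve the peak, such as 200 bp. Exclude bins with too little input to give a stable ratio.

Second, center a window of several kilobases on each GAF summit. Accurate centering matters because scattered alignment flattens a narrow feature.

Third, average the windows and compare the region around the summit with the flanks on both sides. Use the same intervals for every site, and inspect a heat map to make sure that a few extreme loci do not dominate the mean.

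Fourth, plot nucleosome density on the same coordinates. GAF sites often have few nucleosomes at their centers, so a narrow notch in H3.3 may simply mark missing histones. The nucleosomes on either side of that gap carry the useful signal.

Fifth, calculate the ratio of peak to flank, and estimate its uncertainty by resampling sites.

If the enrichment holds, she can report that these sites are rich in H3.3 and probably exchange nucleosomes faster than their surroundings. She does not need to classify domain edges or run a labeling experiment to reach that conclusion. It describes the direction of a group average, however. A twofold enrichment does not mean twice the rate, and a residence time in minutes would require a kinetic measurement.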